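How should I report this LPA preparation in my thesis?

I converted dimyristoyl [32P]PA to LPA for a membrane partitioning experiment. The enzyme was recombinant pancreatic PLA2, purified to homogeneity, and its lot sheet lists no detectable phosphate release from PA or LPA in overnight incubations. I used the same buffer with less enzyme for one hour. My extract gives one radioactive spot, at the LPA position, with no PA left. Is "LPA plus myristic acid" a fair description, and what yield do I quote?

Report it as LPA plus myristic acid, and quote the yield from the radioactivity you recovered. Each LPA molecule keeps the phosphate of its parent PA, so percentage yield is 100 × total recovered LPA counts / input PA counts. Correct both measurements to one reference date. For an amount in moles, divide the LPA counts by the PA's specific activity on that date.

You would need more evidence with an untested commercial bee venom enzyme. Those preparations can bring along phosphatase activity, which turns some LPA into monoglyceride that a phosphate label cannot reveal. Your enzyme is a purified recombinant protein whose lot has already been checked against the relevant lipids, for longer and at a higher dose than you used. That source of an extra lipid is excluded, and there is no reason to add experiments looking for it.

In the methods, give the enzyme lot, incubation conditions and extraction solvent, and say that conversion was complete by radio-TLC. State the recovered yield separately, since some LPA is normally lost during extraction.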